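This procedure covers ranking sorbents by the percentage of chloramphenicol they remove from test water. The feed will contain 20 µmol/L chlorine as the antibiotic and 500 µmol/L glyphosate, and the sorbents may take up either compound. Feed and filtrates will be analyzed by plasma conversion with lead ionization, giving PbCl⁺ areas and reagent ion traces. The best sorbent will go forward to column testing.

1. Leave the areas unscaled by reagent ion dips. In a feed like this, the apex dip approaches a third while chlorine area drops about a tenth. Scaling inflates the feed value by around 30%, which would flatter a sorbent that also strips out glyphosate.
2. Inject solvent, feed and each filtrate with and without 20 µmol/L added chlorine. Each needs its own pair because the remaining matrix may differ.
3. Subtract unspiked from spiked areas, so that chlorine already present cannot disguise suppression. Divide each sample's difference by the solvent's to obtain R.
4. Where R is acceptably near one, use solvent calibration. Elsewhere, use standard addition: chlorine = 20 µmol/L × (unspiked area − reagent blank area)/(spiked area − unspiked area). This follows chlorine's own response, although better accuracy than scaling remains unproven.
5. Run antibiotic-free feed through the same procedure and subtract its chlorine, since glyphosate or sorbent could contribute some.
6. Calculate removal as 100 × (1 − filtrate chlorine/feed chlorine), and advance the sorbent with the highest value.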